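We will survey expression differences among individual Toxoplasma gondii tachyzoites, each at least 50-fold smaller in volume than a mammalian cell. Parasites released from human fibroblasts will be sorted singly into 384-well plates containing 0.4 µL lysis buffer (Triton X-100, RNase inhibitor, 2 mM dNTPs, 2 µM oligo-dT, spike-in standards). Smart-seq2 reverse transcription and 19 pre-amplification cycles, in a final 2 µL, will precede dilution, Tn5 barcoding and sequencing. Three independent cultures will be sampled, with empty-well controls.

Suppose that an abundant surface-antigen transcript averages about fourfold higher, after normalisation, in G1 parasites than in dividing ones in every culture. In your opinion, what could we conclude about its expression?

Let's start by asking whether anything runs out in such a small reaction. If a mammalian cell holds a few hundred thousand mRNAs, we can put a tachyzoite at very roughly ten thousand. Against that, 0.4 µL of 2 µM oligo-dT gives us 0.8 pmol, or about 5 × 10¹¹ molecules, so primer exceeds template tens of millions of times over. The dNTPs come to 0.8 nmol each, enough for about a microgram of DNA.

Now we amplify. Nineteen perfect doublings give about 500,000-fold, so even with complete capture we make around 5 × 10⁹ molecules, or roughly 8 ng at 1.5 kb. Real capture and efficiency will give us considerably less. That uses under 1% of the nucleotides, and a typical 0.1 µM PCR primer supplies about 10¹¹ molecules, which is also comfortable. Saturation is therefore unlikely, and the spike-in series lets us check linearity. Compression would also tend to shrink a fourfold difference, so it would not explain ours. Our real scarcity is starting molecules, but dropout mainly affects rare transcripts, and we are averaging an abundant one over many cells.

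Next we look at the denominator. Dividing parasites may hold up to roughly twice as much mRNA, so a transcript with constant copy number could look twofold lower after normalising to library size. Explaining the whole effect would take fourfold more total mRNA, which is unlikely. Scaling to the spike-ins would help us estimate the change per cell.

We can reasonably conclude that this transcript varies with the cell cycle and is about fourfold more abundant, relative to the rest of the transcriptome, in G1 parasites, reproducibly across cultures. The difference in copies per parasite may be smaller, and the result does not tell us whether synthesis or decay is responsible, or whether surface protein follows.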